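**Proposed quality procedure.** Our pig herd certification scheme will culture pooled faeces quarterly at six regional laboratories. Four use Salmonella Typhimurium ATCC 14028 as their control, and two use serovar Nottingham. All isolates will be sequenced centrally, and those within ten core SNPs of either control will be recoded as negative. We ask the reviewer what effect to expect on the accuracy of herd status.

**Reviewer's comment.** My concern is the rule that cancels an observation because it looks like a known standard. Such a rule creates a blind spot wherever the standard's family is also part of the population being surveyed. One might expect free-living members to have become distinct, but they need not have, perhaps because they left laboratories only recently and seldom persist.

The 14028 lineage is present in livestock. Recoding will remove some bench errors, but it will also miss any herd carrying only close members of that lineage. I expect few such herds, since it generally accounts for under one percent of Salmonella in surveillance collections, but each could be wrongly certified at every visit.

Closeness to 14028 is not proof of contamination, and should never turn a positive into a negative by itself. Replace the recoding with a provisional status and a review. Confirm which strains each laboratory really handles: contamination with 14028 is unlikely at a site that holds only Nottingham, and more plausible where it was manipulated beside the samples. Check assemblies for engineered markers and newly acquired natural plasmids or prophages, and look for shared feed or animal suppliers. Then collect fresh faeces for independent testing at one of the Nottingham laboratories before deciding the herd's status.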